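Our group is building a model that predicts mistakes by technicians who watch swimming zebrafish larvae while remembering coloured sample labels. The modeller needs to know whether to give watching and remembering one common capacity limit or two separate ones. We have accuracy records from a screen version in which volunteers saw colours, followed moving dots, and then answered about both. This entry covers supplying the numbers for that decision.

1. Collect new data before choosing. Tracking inside a memory delay can shift the cost onto memory, falsely favouring separate limits.
2. Calibrate dot speed and colour number individually to 70% correct, using about 100 trials per task, because spare capacity conceals interference.
3. Present colours and target rings together for 1.2 seconds, then whiten the discs and remove the rings during motion. Both tasks now last equally long.
4. Show both probes together, and only then ask one random question. This keeps both tasks necessary throughout and prevents one response from disrupting another.
5. Run single-task blocks with identical displays, so that only the instructions differ. Gather roughly 250 responses per task and load from each person.
6. Give the modeller individual costs, since averages can conceal different patterns. Each is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].
7. Include a shared limit if both tasks suffer, leaving its stage unspecified because encoding may contribute. Evidence for this procedure is limited, so check that individuals agree in direction.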